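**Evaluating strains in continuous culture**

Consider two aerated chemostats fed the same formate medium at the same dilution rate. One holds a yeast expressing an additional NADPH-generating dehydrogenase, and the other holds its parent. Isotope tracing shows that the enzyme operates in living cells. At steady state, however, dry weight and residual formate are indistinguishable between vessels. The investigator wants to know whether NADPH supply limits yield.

The customary approach treats equal yields as proof of sufficient NADPH, but this assumes the enzyme does no harm. Formate inhibits respiratory complex IV, promoting reactive oxygen species (ROS), and additional NADPH may worsen the damage enough to erase a real gain. Tracing cannot reveal that loss.

Instead, bring each strain to steady state with and without a radical scavenger, replicating with at least three independent clones. Begin with 10 mg/L butylated hydroxytoluene, keep the solvent equal, and use less if the parent suffers. From dry weight per formate consumed, calculate:

I = (protected engineered / protected parent) / (unprotected engineered / unprotected parent).

Construct its confidence interval on the log scale. Masking is supported when I exceeds one and the protected engineered strain also outyields the protected parent. Verify any rescue with a mechanistically different protection.

The evidence comes from one yeast lineage, and results elsewhere conflict, so assay ROS in every vessel. If ROS remains high, nothing is settled. If it falls without a gain, examine ATP supply or assimilation.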